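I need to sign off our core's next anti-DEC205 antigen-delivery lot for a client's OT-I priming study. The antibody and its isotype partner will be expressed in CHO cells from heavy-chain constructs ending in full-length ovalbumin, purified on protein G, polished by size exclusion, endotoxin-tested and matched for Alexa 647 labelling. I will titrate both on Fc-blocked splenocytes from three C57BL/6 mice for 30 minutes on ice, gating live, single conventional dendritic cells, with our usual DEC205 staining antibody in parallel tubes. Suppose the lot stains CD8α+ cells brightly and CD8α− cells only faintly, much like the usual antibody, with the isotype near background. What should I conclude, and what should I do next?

That pattern is what I expect from DEC205 binding. Fc receptor uptake or dye stickiness is an unlikely explanation, given the Fc block and a matched isotype near background. Ovalbumin binding to lectins should also show with the isotype, which carries the same cargo. Faint staining of CD8α− cells fits their lower expression, and the usual antibody agrees.

But my usual antibody has no ovalbumin and gives the same picture. A lot that had lost its cargo would therefore pass this test perfectly. The fusion could be clipped near the junction in CHO culture, and protein G would still capture the antibody, which would still take up Alexa 647. The client needs SIINFEKL delivered, and nothing in the staining depends on its presence.

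Size exclusion offers some protection, since the intact fusion is about 240 kDa against 150 kDa for bare IgG, and it should remove aggregates and free ovalbumin. However, molecules missing one ovalbumin could overlap the main peak, and a uniformly clipped preparation could look deceptively tidy. I think extensive clipping is less likely than an intact lot, but unequal cargo between the pair would distort the client's comparison. Endotoxin, the other obvious source of misleading priming, is already covered.

I will conclude that the lot retains DEC205 binding, and hold the signature until I have run both proteins on a reducing gel beside unfused antibody, with Coomassie staining and an anti-ovalbumin blot. If nearly all the heavy chain in each runs around 95 to 100 kDa and reacts for ovalbumin, with little near 50 kDa, I will release the lot. Substantial clipped heavy chain means repurifying or remaking it.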